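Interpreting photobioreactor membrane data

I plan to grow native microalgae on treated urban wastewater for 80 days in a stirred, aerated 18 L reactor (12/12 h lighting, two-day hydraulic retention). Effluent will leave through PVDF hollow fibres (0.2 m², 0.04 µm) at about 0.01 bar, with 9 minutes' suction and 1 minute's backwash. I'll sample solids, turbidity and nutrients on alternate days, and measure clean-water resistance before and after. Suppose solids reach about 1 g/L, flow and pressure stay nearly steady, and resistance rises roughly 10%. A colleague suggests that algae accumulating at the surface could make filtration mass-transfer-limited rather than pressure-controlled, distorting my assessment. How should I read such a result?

Your colleague's concern depends on how quickly suction carries algae to the fibres. An 18 L reactor with two-day retention passes 9 L a day, which over 0.2 m² is only about 1.9 L/m²/h, or slightly more during suction. Deposition at around 1 g/L typically becomes limiting at roughly tens of L/m²/h, so you are probably several times to tenfold below that. Aeration and stirring also sweep the surface, and you backwash every ten minutes. A growing, limiting layer would show up as falling flow or rising suction as biomass increased.

Those same steps have side effects. Stirring can release algal polymers, PVDF adsorbs them, and backwashing with permeate can carry organics to the inner surface. These could explain a small lasting rise in resistance, but a large effect would appear in your measurements. Likewise, rinsing before the final water test removes loose cake, so that test mainly captures adherent fouling, while your operating record covers the cake.

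The test water matters too, since its viscosity changes by roughly 2% per degree. A difference of four or five degrees could mimic or hide a 10% change, so correct both readings to the same temperature. That affects the exact figure, but could not conceal heavy fouling.

I would read the result as stable, pressure-controlled filtration with only slight fouling over 80 days. Mass-transfer limitation is unlikely to be distorting it. The conclusion applies to this low flux and about 1 g/L of solids, and does not establish the membrane's maximum throughput.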